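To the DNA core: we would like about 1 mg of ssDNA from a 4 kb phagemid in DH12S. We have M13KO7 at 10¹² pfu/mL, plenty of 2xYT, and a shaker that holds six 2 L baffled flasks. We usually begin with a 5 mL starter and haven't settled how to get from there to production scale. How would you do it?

Your scale-up involves both growth and a one-time treatment, and their order matters. Treating a few cells and multiplying them only works if the descendants keep producing, and output may fade with division. Here the treatment is helper infection. Infecting your starter and expanding it could give dense flasks with no detectable ssDNA, although that explanation is unproven.

With DH12S and M13KO7, yield can track the number of cells initially infected, so do the growing first. Bring four 200 mL cultures to OD600 0.6, which can give several times more than infecting at 0.05–0.1. Add 0.3 mL of helper to each, for MOI 3, since a large excess adds nothing. Leave them still for 30 minutes, shake for 90, add kanamycin to 75 µg/mL, and shake overnight undiluted. Results are mixed between labs, so check digested particles from 1 mL of each flask on a gel before purifying.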